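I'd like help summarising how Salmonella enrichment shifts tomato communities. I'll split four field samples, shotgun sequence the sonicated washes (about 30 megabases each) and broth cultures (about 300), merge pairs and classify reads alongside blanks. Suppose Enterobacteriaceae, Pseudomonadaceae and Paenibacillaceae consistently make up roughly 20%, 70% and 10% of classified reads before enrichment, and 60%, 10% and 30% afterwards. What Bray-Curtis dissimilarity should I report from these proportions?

Report a Bray-Curtis dissimilarity of 0.60, calculated on family-level relative abundances of classified reads.

When both profiles sum to one, the dissimilarity is one minus the sum of the smaller proportion for each taxon. Those smaller values are 0.20 for Enterobacteriaceae, 0.10 for Pseudomonadaceae and 0.10 for Paenibacillaceae. The profiles therefore share 0.40, leaving 0.60.

The tenfold difference in sequencing depth might look troublesome, and it would inflate the result if you used raw counts. Converting to proportions removes that scaling, leaving only the question of whether the washes are sequenced deeply enough. Thirty megabases is roughly 100,000 merged reads, depending on their length. Even if only a few thousand were classified, sampling error for families this abundant would be around one percentage point, which is tiny beside shifts of 20 to 60 points. Deeper sequencing will detect more rare taxa, but they carry little weight in this measure.

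For the write-up, calculate the value for each of the four wash and broth pairs, then give the mean and range, which should centre near 0.60 if the pattern is as consistent as you describe. You can summarise it as enrichment shifting the community from Pseudomonadaceae to Enterobacteriaceae dominance, with Enterobacteriaceae and Paenibacillaceae each tripling their share and Pseudomonadaceae falling to a seventh of its starting share.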